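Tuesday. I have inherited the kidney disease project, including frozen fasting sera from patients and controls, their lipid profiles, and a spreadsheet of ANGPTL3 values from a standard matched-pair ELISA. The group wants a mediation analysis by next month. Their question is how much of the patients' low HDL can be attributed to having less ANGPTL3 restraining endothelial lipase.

My mediator has to be trimer, since that is what inhibits. The spreadsheet probably reflects mostly inactive monomer, read against a trimeric standard. I cannot simply rescale it, because the thin evidence for a steady ratio comes from healthy people.

I will remeasure with a single monoclonal as both catcher and detector, which needs at least two copies of its epitope. First I will size-fractionate serum and confirm one early peak that responds to spiked trimer but hardly to monomeric L124A. Then I will model trimer and report total alongside.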